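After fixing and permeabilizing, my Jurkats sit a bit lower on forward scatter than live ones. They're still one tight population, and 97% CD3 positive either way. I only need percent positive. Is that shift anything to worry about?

No, that shift is nothing to worry about. Fixation and permeabilization change cell size and refractive index, so lower forward scatter is expected, and a tight population that is 97% CD3 positive either way shows that your readout is intact. Just draw the scatter gate on the fixed cells, check that the forward scatter threshold isn't clipping them, and set your positive cutoff with a negative control fixed and permeabilized the same way.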